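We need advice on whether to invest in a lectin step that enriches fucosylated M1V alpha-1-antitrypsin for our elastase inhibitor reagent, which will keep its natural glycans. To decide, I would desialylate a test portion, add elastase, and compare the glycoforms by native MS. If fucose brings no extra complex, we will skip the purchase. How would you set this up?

Include an untreated portion, because desialylation erases the extra elastase complex that monofucosylated M1V gives, even though its fucose stays on. Your test could reject enrichment for the wrong reason.

Give untreated and digested portions the same substoichiometric elastase dose in 200 mM ammonium acetate. In each, divide the monofucosylated form's complex-to-free intensity ratio by that of its non-fucosylated partner, and repeat independently. These ratios are not binding constants, but they show which form gives relatively more complex. If the portions disagree beyond scatter, let the untreated result guide whether you pursue enrichment.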